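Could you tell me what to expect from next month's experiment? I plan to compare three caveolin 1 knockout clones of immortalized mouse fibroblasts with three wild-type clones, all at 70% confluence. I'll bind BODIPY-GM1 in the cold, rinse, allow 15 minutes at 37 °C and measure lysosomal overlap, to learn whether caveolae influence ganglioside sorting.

You would be judging a capacity while making hardly any call on it, and things needed only under pressure look unnecessary at rest. Dormant darkling beetles may not fly when tossed, yet take off from a wet tile surrounded by water, probably because they now have a reason to.

Your short pulse is like the toss. Caveolae internalize slowly, so other routes probably handle most of that small dose. I expect similar overlap in both genotypes, which could persuade you wrongly that caveolae are irrelevant.

The sorting defect can appear when lipid is in prolonged excess. Give 5 µM albumin-complexed probe for 3 hours at 37 °C, then chase without it for 1 hour. Look for bright lysosomal puncta and loss of the perinuclear pool in knockouts. Not every laboratory finds this, so check it across your clones, running your original protocol alongside as the control where the genotypes should agree.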